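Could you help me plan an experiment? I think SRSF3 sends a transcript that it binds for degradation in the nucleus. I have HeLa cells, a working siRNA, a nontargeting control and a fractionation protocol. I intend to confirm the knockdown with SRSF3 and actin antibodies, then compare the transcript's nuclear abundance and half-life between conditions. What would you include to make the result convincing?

Your most useful purchase is four more antibodies. Depleting SRSF3 in HeLa also reduces NEXT, an adaptor that feeds RNA to the nuclear exosome, so your transcript could be stabilized even if its bound SRSF3 does nothing.

1. Blot each condition for the NEXT proteins RBM7, ZCCHC8 and MTR4, along with RRP40, SRSF3 and actin. The extent of the loss is not well established, so measure yours against serially diluted control lysate.
2. Assay a promoter upstream transcript beside your target, and include an RRP40 knockdown as a positive control. If both RNAs rise without SRSF3, suspect a general decay defect.
3. Add independent siRNAs and SRSF1 and SRSF7 knockdowns for specificity.
4. If partners decline, check their mRNA levels and splicing, then restore them and reblot the whole complex. MTR4 alone is unlikely to suffice.
5. Compare decay of normal and binding-site mutant transcripts in undepleted cells, using both fractions because SRSF3 assists export.

Should NEXT fall, state that the knockdown effect may be direct, indirect or both.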